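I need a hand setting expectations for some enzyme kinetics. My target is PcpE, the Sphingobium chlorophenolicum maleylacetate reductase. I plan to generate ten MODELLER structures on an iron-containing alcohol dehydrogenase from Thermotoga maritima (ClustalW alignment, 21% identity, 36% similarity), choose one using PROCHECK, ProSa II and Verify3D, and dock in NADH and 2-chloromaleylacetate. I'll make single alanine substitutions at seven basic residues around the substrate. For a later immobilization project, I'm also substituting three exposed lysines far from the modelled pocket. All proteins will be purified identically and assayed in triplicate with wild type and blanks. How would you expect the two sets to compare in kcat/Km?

I would expect the three surface lysine mutants to stay near wild type in kcat/Km, roughly within twofold, while the pocket set should be lower overall and much more varied. Several pocket mutants will probably lose tenfold or more, some may be indistinguishable from the blanks, and others may change little.

The 21% identity does raise the question of whether the model has the right fold. However, maleylacetate reductases belong to the same structural superfamily as the iron-containing alcohol dehydrogenases, with an NADH-binding domain and a helical domain enclosing the active-site cleft. The template is therefore appropriate. Loops and side-chain positions will be approximate, which may make a few of your seven choices miss, but is unlikely to confuse the cleft with the distant surface.

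The substrate is a dicarboxylate, so nearby basic residues are well placed to bind it, polarize its carbonyl or assist proton transfer. Removing them should raise Km, lower kcat or both. Remote, exposed lysines mostly contact water and usually tolerate substitution well.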